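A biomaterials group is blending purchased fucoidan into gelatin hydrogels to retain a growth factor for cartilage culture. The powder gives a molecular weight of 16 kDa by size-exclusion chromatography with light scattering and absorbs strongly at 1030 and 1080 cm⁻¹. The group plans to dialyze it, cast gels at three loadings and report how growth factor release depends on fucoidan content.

Question 1. Do these measurements show that the gels will contain fucoidan?

They do not. Mannitol and many other carbohydrates absorb at 1000–1100 cm⁻¹, and a powder without detectable fucoidan can still produce a credible molecular weight. Each lot needs evidence of fucose and sulfate.

Question 2. How should the group obtain that evidence?

Before dialysis, it should seek the sulfate band at 1210–1260 cm⁻¹ and measure carbon and sulfur by combustion. Sulfates per sugar are approximately 2.25 × (%S/%C), taking residues as six-carbon and all sulfur as bound sulfate. It should also hydrolyze 10 mg (2 M trifluoroacetic acid, 120 °C, two hours), dry, redissolve and filter. Anion-exchange chromatography with pulsed amperometric detection, calibrated with fucose, glucose, mannitol and uronic acids, should show substantial fucose per gram of powder. All three tests should agree, and they can be outsourced.

Question 3. What follows if fucose or sulfate is absent?

The lot must be replaced, because dialysis cannot supply a missing polymer. No release data from it could be attributed to fucoidan. Its failure would not establish that the supplier's other lots are also wrong.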